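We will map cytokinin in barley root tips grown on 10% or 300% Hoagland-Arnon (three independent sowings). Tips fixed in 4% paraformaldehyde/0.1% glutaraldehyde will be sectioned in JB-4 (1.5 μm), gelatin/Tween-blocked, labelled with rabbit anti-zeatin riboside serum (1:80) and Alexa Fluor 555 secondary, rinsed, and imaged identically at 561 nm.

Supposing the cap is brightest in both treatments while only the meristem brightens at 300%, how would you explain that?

I picture a cytokinin molecule as the fixative arrives. It is small and diffusible, so it must be tethered to protein or be lost during rinsing and dehydration. Aldehydes preferentially retain free bases, whereas ribosides generally need periodate coupling. Since antisera against zeatin riboside usually recognise zeatin too, I expect the signal to represent mainly retained zeatin. Losses should be similar in identically handled tips.

Could sticky antibody or aldehyde autofluorescence produce the pattern? Either might add to the cap's brightness, which a non-immune serum section would reveal. To explain the treatment effect, though, background would have to rise only in the meristem and only at 300%. With just 0.1% glutaraldehyde, thin blocked sections and 561 nm excitation, I think that unlikely.

I would read the pattern as a real local increase in zeatin-type cytokinin. The cap is normally cytokinin-rich and stays so under both regimes, while abundant nutrients, especially nitrate, promote cytokinin synthesis and accumulation in the meristem, where it could restrain root growth. The images alone cannot separate increased synthesis from greater import or slower breakdown.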